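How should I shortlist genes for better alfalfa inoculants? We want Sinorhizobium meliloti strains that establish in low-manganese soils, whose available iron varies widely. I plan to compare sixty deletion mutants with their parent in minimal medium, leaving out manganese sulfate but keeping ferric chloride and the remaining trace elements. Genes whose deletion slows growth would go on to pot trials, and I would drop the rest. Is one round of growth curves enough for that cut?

I wouldn't drop anything on that medium alone. In Staphylococcus aureus, deleting rsaC impairs growth when manganese, iron and zinc are all missing. Either 1 µM manganese or 1 µM iron restores it, so a screen containing iron would miss that gene. Whether your rhizobia behave this way is something to find out before the cut, especially as some of your soils will supply little iron.

Make a metal-depleted base lacking those three metals and preculture in it. Pilot the parent and a suspected manganese-sensitive mutant in five conditions: base, base plus 1 µM manganese, base plus 1 µM iron, base plus 1 µM zinc, and your planned recipe. If a manganese-correctable defect fades with iron or your recipe, screen without iron. If it persists, your recipe suits that mutant, but the others still need an iron-free comparison before rejection.

Since the base is short of several metals, follow up hits independently, for instance with a manganese-starvation reporter. Put every mutant that manganese rescues on the follow-up list, including those that iron rescues too.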